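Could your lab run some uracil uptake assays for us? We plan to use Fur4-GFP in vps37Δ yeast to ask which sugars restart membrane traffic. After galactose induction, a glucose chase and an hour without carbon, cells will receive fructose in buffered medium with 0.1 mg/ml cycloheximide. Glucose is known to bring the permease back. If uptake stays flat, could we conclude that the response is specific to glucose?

We can, but your test differs from its benchmark in both the stimulus and an added inhibitor. If an inhibitor silences the response itself, any stimulus will look ineffective.

Even glucose fails to bring Fur4 back detectably in these cells when that dose of cycloheximide is present. Why is unknown. A flat trace would thus say nothing about fructose, and you might claim a specificity that doesn't exist.

Leave the drug out of the sugar comparison, and depend on the 20-minute glucose chase to shut off the promoter. Divide the starved cells among fructose, glucose, and glucose plus cycloheximide, the last as a blocked control. We will assay at 3, 10, 30 and 60 minutes against pre-starvation uptake. Call fructose ineffective only if it fails without the drug while glucose alone restores transport.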